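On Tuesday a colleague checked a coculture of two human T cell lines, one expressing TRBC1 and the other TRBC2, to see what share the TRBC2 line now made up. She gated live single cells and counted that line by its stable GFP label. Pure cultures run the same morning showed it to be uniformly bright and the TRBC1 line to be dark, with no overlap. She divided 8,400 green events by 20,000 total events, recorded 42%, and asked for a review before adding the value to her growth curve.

Identify the signal that defined a positive cell before judging the number. Here it was GFP, and the pure cultures show that it separates the lines completely. Her count stands.

A low TRBC2 percentage deserves suspicion when an anti-TRBC2 antibody makes the call. Clones such as SAM.2 can leave true positives buried among the negatives, and rescaling to the single-positive total does not recover them. Not every laboratory sees the same shortfall, so anyone using such a reagent should check it by co-staining healthy T cells for TRBC1 and looking for excess double negatives. No such antibody contributed to this measurement, so that validation would add nothing here.

Nor should she expect the roughly 60% typical of healthy blood. A coculture reflects how the lines were seeded and how fast they grew.

She should keep the threshold in the gap between the pure controls and enter 100 × 8,400 / 20,000 = 42% on the curve. The same controls and calculation will serve at the next time point.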